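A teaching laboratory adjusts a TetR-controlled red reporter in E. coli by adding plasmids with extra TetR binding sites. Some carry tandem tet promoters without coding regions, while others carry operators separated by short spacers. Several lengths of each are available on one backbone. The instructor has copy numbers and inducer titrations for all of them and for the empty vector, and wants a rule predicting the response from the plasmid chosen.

The usual approach is to fit one trend against operator count, which wrongly assumes that every operator captures TetR equally well. Bare operators should capture more than those in intact promoters, even promoters without genes. A binding balance shows how to handle this.

1. Count the sites per cell as N = repeats × operators per repeat × plasmid copy number.

2. Let R be free active TetR and D the apparent dissociation constant of a site. In a simple model with independent sites, the uninduced total is T = R + NR/(D + R), neglecting the reporter's few sites.

3. Give each architecture its own D. Better capture by bare operators means a smaller D, so at equal N and T they leave a smaller R.

4. Translate this into output. Less free TetR allows more expression without inducer, and less inducer is needed to relieve the remaining repression. With a similar maximum, fold induction falls. A pooled trend would therefore understate the effects of bare arrays and overstate those of promoter arrays.

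5. Fit each titration to f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), with inducer concentration I, leak αk, amplitude k, midpoint K and steepness n. Fold induction is (1 + α)/α. Add lower doses if a bare array is already responding at the first dilution, and omit K for nearly flat curves.

6. Plot K, leak and fold induction against N separately for the two architectures, starting both from the empty vector. These plots are the instructor's rule.

7. Find the counts that produce equal effects. Equal effects imply about equal R, so the promoter-array count divided by the bare-array count estimates relative potency at that point.

Expect a ratio above one, but measure it. The bacterial evidence is narrow, and it has not separated interference by transcription initiation from differences in spacing.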